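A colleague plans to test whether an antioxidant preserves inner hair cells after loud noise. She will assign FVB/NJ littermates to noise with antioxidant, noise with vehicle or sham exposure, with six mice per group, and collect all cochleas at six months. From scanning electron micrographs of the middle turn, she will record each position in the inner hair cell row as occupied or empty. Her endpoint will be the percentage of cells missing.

The plan is sound. Surface images from mice of this age need extra care when damage is judged by cuticular plate size. In one FVB/NJ colony, wild-type inner hair cell plates become enlarged and knobbed by four months, and area measurements then confuse them with diap3-related swelling. Her endpoint, though, is whether a cell is there. A cell with a large plate still counts as present, and her controls are already the same age as her treated animals.

She can follow the routine procedure.

1. Take one cochlea from each mouse and spread the three groups evenly across fixation and drying batches. This keeps a poor batch from passing for a treatment effect.

2. Image the same stretch of the middle turn at a consistent angle. Noise injury varies along the cochlea, so mismatched locations could create or conceal a difference.

3. Define an empty position before opening the images, for example as a gap in the row where supporting cells have replaced the hair cell surface. Exclude stretches torn during dissection or covered by debris, applying the same rule to every group.

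4. Code the images and count occupied and empty positions without knowing the treatment. An oddly shaped surviving cell belongs in the occupied column. Any notes on clearly fused bundles should go in their own tally.

5. For each animal, divide the empty positions by all positions assessed and multiply by 100. Use the mouse as the unit of analysis.

6. Compare the vehicle group with the sham group to estimate the loss caused by noise. Then compare the antioxidant group with the vehicle group to estimate protection, giving a confidence interval for each difference.

Thin sections through the plates would add considerable labor without improving this count. I recommend that she proceed with ordinary scanning electron microscopy and the three groups she has chosen.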